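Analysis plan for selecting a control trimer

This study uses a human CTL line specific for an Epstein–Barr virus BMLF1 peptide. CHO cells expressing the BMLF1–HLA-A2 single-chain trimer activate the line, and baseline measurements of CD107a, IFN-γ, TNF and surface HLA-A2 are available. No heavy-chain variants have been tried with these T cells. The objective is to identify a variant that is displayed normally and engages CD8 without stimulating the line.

The primary candidate will be V152E, numbered on the mature heavy chain. K66A, R65A and Q155K will be comparators. Published hotspot status will not determine selection, because partial disruption often leaves T cells responsive. K66A may additionally lower display of a peptide-tethered trimer, so that reduced density mimics reduced recognition.

All variants will carry the BMLF1 peptide and be expressed transiently for a three-hour coculture. For each marker, we will subtract the percentage of positive T cells obtained with untransfected CHO cells. A variant will advance only if all three differences lie within replicate background variation. A large reduction from wild type will not suffice.

Confirmation will require the same outcome in stable clones with high HLA-A2 expression matching wild type. CD8 function will be accepted if the mutation, placed in a nonstimulatory trimer, enhances responses to low levels of coexpressed wild-type agonist.

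Because V152E is established for only two specificities, it must meet every criterion. A successful variant will be reported as nonactivating, since TCR binding will not be measured.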